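A microbiologist would naturally assume that two spore extracts with equal ultraviolet absorbance hold equal amounts of dipicolinic acid, the compound being assayed. But a mutant nearly devoid of it can match a normal strain, because unidentified material absorbs at that wavelength. Knowing how a pure compound behaves says little about a reading that includes other things.

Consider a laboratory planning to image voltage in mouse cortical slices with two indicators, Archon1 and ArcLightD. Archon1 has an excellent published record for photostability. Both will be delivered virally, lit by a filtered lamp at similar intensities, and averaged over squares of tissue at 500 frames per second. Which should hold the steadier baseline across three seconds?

The detector here also collects from a mixture, and the weaker the intended source, the more the rest can govern the reading. Archon1, poorly excited by a lamp, stands where the scarce acid stood, and the tissue's natural fluorescence stands for the unidentified absorber. There is one difference: this background may fade during recording, so a single blank reading wouldn't suffice. That cause remains untested, but betting on Archon1 would probably mean underestimating its drift badly.

Photostability in single cells under a laser does not predict drift in lamp-lit tissue. Limited evidence says to expect Archon1 recordings to be dimmer and lose 4 to 5%, against about 2% for ArcLightD. Measure the loss in unstimulated sweeps from each field, subtract those from stimulated sweeps, and image unlabeled slices through both filter sets to estimate the background's share.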